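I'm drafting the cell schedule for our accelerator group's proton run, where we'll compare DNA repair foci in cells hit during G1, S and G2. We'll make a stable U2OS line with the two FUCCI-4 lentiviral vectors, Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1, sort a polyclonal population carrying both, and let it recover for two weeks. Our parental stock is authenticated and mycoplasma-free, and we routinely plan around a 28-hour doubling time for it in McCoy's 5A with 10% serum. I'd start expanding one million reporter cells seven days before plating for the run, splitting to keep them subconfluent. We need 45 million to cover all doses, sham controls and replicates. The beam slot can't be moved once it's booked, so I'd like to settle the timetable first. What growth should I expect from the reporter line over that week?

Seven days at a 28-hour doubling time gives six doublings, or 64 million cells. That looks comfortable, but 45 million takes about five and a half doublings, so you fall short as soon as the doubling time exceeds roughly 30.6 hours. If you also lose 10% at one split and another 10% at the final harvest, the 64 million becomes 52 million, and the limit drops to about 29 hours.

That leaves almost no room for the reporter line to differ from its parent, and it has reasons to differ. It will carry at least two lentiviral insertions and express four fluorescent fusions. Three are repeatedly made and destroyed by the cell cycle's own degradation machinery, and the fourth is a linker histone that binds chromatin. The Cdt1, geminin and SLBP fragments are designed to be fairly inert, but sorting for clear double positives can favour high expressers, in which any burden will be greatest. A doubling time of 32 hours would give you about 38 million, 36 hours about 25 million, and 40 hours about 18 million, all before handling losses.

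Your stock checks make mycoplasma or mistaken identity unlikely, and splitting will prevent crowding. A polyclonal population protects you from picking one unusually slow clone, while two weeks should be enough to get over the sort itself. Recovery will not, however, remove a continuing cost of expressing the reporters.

Those yields are too far apart to book against, so can the likeliest cause of slowing be removed? H1-Maroon1 stands out. Unlike the three fragments, it is not cleared each cycle, and it retains the ability to bind and compact chromatin. Stable expression could therefore hold back proliferation for as long as you keep the line. All it adds to the staging is a view of mitosis, which your comparison of G1, S and G2 does not require.

My plan would be to cut H1-Maroon1 out of the SLBP vector before packaging and build the line with the other three reporters. As currently designed, the cells may grow appreciably more slowly than the parental stock and miss 45 million, by an amount I can't predict. Once the modified line has recovered from sorting, compare it with the parent for two passages in your intended medium and flasks. Use that net growth, which includes handling losses, to fix the seeding number and expansion time before you book.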